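Any treatment, given strongly enough or for long enough, can injure the cells you are studying, and the injury then turns up in your data under another name.

Neuroscientists meet this when a gene vector makes a nerve pathway produce a toxic protein. The protein appears in the next neurons along, apparently having spread. But dying terminals possibly release the vector itself, and a harmless marker control misses that because its nerve fibres stay intact.

Tissue engineers meet it when they inflame brain vessel cells made from stem cells and grown without serum. Doses of signalling proteins that are routine in other vessel cultures leave holes in this one, for unknown reasons. Both groups risk describing damage when they meant to describe function.

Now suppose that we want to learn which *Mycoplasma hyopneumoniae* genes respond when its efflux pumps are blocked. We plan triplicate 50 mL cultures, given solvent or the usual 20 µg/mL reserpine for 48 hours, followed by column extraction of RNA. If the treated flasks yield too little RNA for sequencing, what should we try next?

Notice that we have borrowed a dose and applied it for two days, which gives unintended harm time to accumulate. Our bacteria, like those vessel cells, may be less tolerant than their relatives. Our solvent flask, like the harmless marker, shows only what uninjured cells do. We could pool more flasks and get enough RNA, but we might then label the response to stunted growth as a response to pump blockade.

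So lower the dose. Reserpine at 20 µg/mL inhibits *M. hyopneumoniae*, even though it is used in *M. hominis*. In the one lineage examined, 5 µg/mL leaves growth unchanged and can still make resistant strains several hundredfold more sensitive to macrolides, although blockade may be incomplete. Compare 0, 5, 10 and 20 µg/mL at about 10⁶ CFU/mL with matched solvent, and reject any dose that delays the medium's colour change. Confirm your choice by daily colony counts for 96 hours, and collect RNA only at a dose whose curve overlaps the control's.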